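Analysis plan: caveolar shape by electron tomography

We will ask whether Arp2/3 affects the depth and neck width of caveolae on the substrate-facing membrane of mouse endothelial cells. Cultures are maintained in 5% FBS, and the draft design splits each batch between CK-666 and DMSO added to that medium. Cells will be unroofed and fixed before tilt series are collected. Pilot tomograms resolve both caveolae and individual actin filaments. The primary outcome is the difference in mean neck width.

Dosing in growth medium could conceal an effect, because CK-666 leaves extensive branched actin at 2–10% serum. Both arms will therefore spend about 18 hours in 0.1% FBS before receiving 200 µM drug or matched DMSO for 4 hours at that serum level. This separates drug effects from starvation effects.

The regimen is unverified in these cells, so we will first score the proportion of caveolae contacting branched networks in the tomograms. Unless networks are present in controls and scarce after treatment, unchanged neck widths will be reported as inconclusive.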